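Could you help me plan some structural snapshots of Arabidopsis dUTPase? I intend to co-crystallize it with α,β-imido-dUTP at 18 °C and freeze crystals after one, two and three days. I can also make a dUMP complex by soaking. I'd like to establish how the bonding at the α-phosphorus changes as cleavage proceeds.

The standard approach is to treat your soak as the end point, but it may give the wrong product pose. With Mason-Pfizer monkey virus dUTPase and this analogue, soaked dUMP fails to cover an extra peak adjoining the α-phosphorus in partly reacted crystals. The dUMP in fully aged co-crystals covers it. That behaviour isn't established for your plant enzyme, but aged co-crystals are the place to start.

Set up additional drops alongside your time series and let them run to completion. The viral enzyme needs over 4 days. Judge yours by the loss of β- and γ-phosphate density from omit maps.

If a snapshot shows an extra peak and a weak leaving group, overlay the soaked structure. Should one of its oxygens occupy the peak, you can keep that reference. Otherwise, solve an aged sibling and overlay its dUMP instead.

An unexplained peak is too little evidence for five-coordinate phosphorus. Set substrate occupancy q from the leaving group, assign 1 − q to product, and test that mixture first.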